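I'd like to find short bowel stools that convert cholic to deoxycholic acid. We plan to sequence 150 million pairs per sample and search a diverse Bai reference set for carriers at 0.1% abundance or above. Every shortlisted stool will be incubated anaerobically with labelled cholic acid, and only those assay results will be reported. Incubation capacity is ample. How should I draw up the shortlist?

Missing genes through shallow sequencing is unlikely, since your depth gives about twenty fragments even for a short gene at that abundance. You are, though, selecting on markers that bystanders may share, which misleads whenever selection is taken as proof of identity. Beads meant to capture brain astrocytes also collect myelin-lineage cells, probably through a shared antigen, and their RNA gets credited to astrocytes. Similarly, five bai genes can appear in short bowel stool with almost no secondary bile acids, probably through homologs.

But your incubation supplies the answer. A wrongly shortlisted stool will make no labelled deoxycholic acid and will drop out. Run an ordinary search, shortlist every sample with bai hits, and incubate them as planned.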